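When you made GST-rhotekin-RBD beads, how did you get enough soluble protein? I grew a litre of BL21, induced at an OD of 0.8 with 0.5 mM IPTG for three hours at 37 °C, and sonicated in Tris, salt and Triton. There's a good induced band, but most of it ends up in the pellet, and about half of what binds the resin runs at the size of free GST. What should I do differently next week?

Induce colder, because rhotekin-RBD aggregates readily at 37 °C. The GST-sized band is probably proteolysis, which cooler growth and faster handling should also reduce.

1. Grow one or two litres from a fresh transformant to an OD of 0.5 to 0.6, cool to 18 °C, and induce overnight with 0.1 mM IPTG.
2. Resuspend each litre's pellet in 25 mL of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM MgCl2, 10% glycerol and 1 mM DTT, with fresh PMSF and protease inhibitor cocktail.
3. Sonicate in short bursts on ice, add Triton to 1%, mix for 15 minutes, and clear at 20,000 g for 20 minutes.
4. Bind to about 0.5 mL of resin for an hour at 4 °C and wash four times. Use fresh or snap-freeze single-use aliquots with glycerol.

Run an anti-GST blot of directly boiled cells, supernatant and beads. If free GST is already present in the cells, shorten induction to four hours at 22 °C or try Rosetta. If it appears later, work faster and colder.

Some protein will still pellet, but you only need 20 to 30 µg of intact fusion per pulldown. Test each batch with GTPγS-loaded and GDP-loaded lysate. If yield stays poor, scale up or buy beads rather than refolding.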